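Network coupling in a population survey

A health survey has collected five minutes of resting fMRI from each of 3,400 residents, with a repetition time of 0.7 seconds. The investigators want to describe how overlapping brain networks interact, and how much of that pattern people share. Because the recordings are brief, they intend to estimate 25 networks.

Fit stochastic PROFUMO at 100 and 150 modes as well, and compare regularised partial correlations across residents. Despite having more edges, these fits usually give sparser, far more consistent connectivity. Coarse modes probably create false edges by blending distinct signals, whereas larger fits preserve broad networks and give their subcomponents additional, overlapping modes.

Before comparing, count the modes that are neither empty nor artefactual. Classic PROFUMO can discard all but about 40, and upgrading alone may not prevent this. Since shrinkage could also raise consistency, recheck it without the group prior.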